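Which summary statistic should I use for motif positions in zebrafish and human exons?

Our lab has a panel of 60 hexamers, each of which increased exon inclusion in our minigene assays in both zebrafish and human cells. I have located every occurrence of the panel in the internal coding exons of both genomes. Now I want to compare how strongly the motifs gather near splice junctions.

Divide matches by available hexamer windows in each flank and in the core, and report the flank-to-core ratio for each exon end. Use the same region widths in both genomes, and bootstrap genes for an interval on the species difference.

Fish comparisons can mislead when they rest on a separately predicted list, such as the mostly C-rich zebrafish RESCUE-ESE hexamers, which run against boundary amino acid preferences. Your single panel has demonstrated activity in both species, so that concern does not apply. The straightforward comparison answers your question for these motifs.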